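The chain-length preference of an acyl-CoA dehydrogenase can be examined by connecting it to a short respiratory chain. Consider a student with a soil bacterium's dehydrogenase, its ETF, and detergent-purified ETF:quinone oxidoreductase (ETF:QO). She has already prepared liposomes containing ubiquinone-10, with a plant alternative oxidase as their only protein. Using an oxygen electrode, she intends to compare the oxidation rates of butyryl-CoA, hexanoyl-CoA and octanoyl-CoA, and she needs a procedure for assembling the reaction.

Add the ETF:QO directly to the prepared liposomes. It binds membranes spontaneously and will pass electrons from ETF to their ubiquinone.

This shortcut causes trouble when vesicles must hold a proton gradient to make ATP. In that setting, ETF:QO added at around 0.5 µM or more can impair synthesis, probably through proton leak, and it should be incorporated with bo3 oxidase and ATP synthase before detergent removal. The student's vesicles, however, contain only alternative oxidase, which pumps no protons. Her measurement needs no gradient, so rebuilding them is unnecessary.

Begin by calibrating the electrode at the assay temperature, using air-saturated buffer and an oxygen-free standard. Fill the chamber with the buffer in which the liposomes were made, and add the same quantity of vesicles for every run. Add ETF:QO, taking 1 µM as a trial concentration, and stir for a few minutes to allow binding.

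Next add about 4 µM ETF and a small, fixed amount of dehydrogenase. Close the chamber without trapping bubbles and record the baseline. Inject the acyl-CoA, measure the initial linear fall in oxygen, and subtract the baseline slope. Each acyl-CoA supplies two electrons and each oxygen molecule accepts four, so substrate oxidation through the chain runs at twice the rate of oxygen consumption.

Run a control without ETF:QO to reveal any direct reaction of the soluble flavoproteins with oxygen. Then, using the fastest substrate, double the dehydrogenase and confirm that the rate roughly doubles. If it does not, another component is limiting and may conceal differences between substrates, so use less dehydrogenase.

Finally, repeat the measurement at several concentrations of each acyl-CoA, keeping the volume of ETF:QO stock constant so that every run receives equal detergent. Compare the resulting rate curves to establish the chain-length preference.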